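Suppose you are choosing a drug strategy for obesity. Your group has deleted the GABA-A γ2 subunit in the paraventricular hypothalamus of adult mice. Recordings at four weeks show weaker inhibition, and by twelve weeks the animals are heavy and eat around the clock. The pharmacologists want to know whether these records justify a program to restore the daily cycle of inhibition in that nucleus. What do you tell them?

Tell them to wait for histology. Neurons that look simply disinhibited at four weeks can die by weeks eight to twelve, and destroying this nucleus also causes arrhythmic obesity. No receptor drug would reverse that. The evidence for death is largely qualitative, so stain for cleaved caspase-3 and count neurons, independently of any viral reporter, at all three times. Then test the cycle itself by injecting Cre into adults carrying floxed γ2 and a Cre-activated constitutive copy. Proceed only if rhythms flatten while γ2 stays constant, near normal, and the neurons survive throughout.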